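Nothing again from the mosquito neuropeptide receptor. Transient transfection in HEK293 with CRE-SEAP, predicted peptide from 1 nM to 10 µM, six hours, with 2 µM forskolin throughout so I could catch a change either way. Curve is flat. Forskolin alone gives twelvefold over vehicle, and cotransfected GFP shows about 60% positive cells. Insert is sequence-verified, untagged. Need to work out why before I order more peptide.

My first suspicion is that the assay can't see the receptor's pathway. Many insect neuropeptide receptors couple to Gq, which CRE reports poorly, especially on top of forskolin. Your controls show that the reporter and transfection work, but say nothing about the receptor.

Use your remaining peptide in a calcium assay with Fluo-4 or aequorin, with and without cotransfected Gα16, which routes many receptors to calcium. Try 1 µM, reading immediately, with empty vector as the negative control and ATP or carbachol as the positive. Without an injector, use an NFAT reporter.

Next is poor surface expression, which GFP won't reveal. Add an N-terminal HA tag and stain unpermeabilized cells. If little appears, try a day at 28 to 30 °C, then a codon-optimized construct with a good Kozak sequence and a signal peptide.

Third is the peptide. Check the predicted cleavage sites and whether it needs C-terminal amidation, pyroglutamate, sulfation or a disulfide, since a missing amide alone can abolish activity. Six hours in serum can also degrade it, so dilute it fresh in serum-free medium with 0.1% BSA.

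I'd reorder now only if you find a missing modification. If the receptor reaches the surface and stays silent with Gα16, revisit the pairing against its closest characterized Drosophila relatives and test other peptides from the precursor.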